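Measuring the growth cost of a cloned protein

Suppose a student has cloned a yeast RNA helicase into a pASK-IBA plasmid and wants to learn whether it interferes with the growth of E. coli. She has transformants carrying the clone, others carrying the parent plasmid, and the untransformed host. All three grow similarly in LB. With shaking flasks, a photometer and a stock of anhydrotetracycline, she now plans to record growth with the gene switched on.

Cells carrying an insert-free tet vector can grow poorly if given anhydrotetracycline at inoculation, although untransformed cells are unaffected. Against this depressed baseline, an inhibitory protein may appear harmless.

Therefore, grow triplicate cultures of clone and parent to OD600 0.5 before dividing each between 0.2 µg/mL inducer and solvent. After two hours, calculate log2(induced OD / uninduced OD). A more negative value for the clone indicates inhibition. Because this timing rests on limited evidence, verify that the parent grows equally well with and without inducer.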